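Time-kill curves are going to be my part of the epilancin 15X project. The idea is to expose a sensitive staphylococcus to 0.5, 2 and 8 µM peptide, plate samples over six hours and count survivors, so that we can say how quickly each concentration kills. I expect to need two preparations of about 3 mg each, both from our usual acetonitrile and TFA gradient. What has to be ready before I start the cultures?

The stocks need the most thought. Simply dried and dissolved, this peptide gives much higher MICs than it does after HCl exchange, probably because of retained trifluoroacetate. That experience concerns MICs, so I can't put a size on the effect for killing rates. Still, my doses are fixed in molar terms, and a weak stock could leave the lower ones below the inhibitory level. I might then blame a flat curve on the molecule itself.

Each dried preparation will therefore go into 9 mL of 2 mM HCl, be frozen in liquid nitrogen and spend a night lyophilizing. Both get three complete rounds. Treating only one would risk a batch difference that looked like poor replication.

Once they are back in sterile water, I'll check the intact masses and measure both concentrations. Calculating from 3 mg would ignore the change of salt and whatever I lose along the way. An MIC on each finished stock will show where my three doses sit.

I'll reserve five days for this and start the kill curves only with exchanged peptide.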